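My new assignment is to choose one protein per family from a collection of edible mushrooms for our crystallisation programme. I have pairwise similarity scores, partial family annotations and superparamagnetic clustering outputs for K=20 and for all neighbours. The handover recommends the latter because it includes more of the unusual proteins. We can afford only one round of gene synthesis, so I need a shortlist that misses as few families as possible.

My shortlist depends on the family boundaries. If two families blur together, I may order a gene for only one. Allowing all neighbours adds edges to proteins that were already grouped, and those proteins may bear most of the new errors. The unusual additions may be mostly sound, so checking only them would falsely reassure me.

I have little evidence about how general this is. I will use our annotations to split the error difference into the change among shared proteins, plus errors in those gained, minus old errors in those lost.

To get coverage safely, I will scan temperature at K=2 and freeze every cluster that melts without producing at least two subclusters of three or more. Each will be represented by the member closest to the rest in summed distance. Those members and the unplaced proteins go forward to K=6, and likewise to 20, 64 and all neighbours. Representatives keep their first assignments for scoring.

I will stop when additions become unreliable, and inspect early groups for frozen mistakes before ordering anything.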